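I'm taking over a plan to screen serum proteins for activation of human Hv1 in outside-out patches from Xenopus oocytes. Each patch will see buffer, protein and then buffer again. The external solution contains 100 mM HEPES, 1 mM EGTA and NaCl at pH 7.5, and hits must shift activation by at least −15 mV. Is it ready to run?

Patch drift comes to mind first, but the return to buffer should expose it.

I'm less comfortable that no patch is ever seen without the additives. A baseline that already provokes the response leaves a smaller difference to detect. It's like tagging pain-activated neurons too soon after injecting a mouse, when even the saline control's needle prick labels cells.

EGTA could be my needle prick. In HEK293T cells it moves Hv1 activation roughly −40 mV and hides albumin's effect, probably by saturating gating. I can't assume that for oocyte patches, but if it holds, real activators could miss our cutoff.

I'll make the screening bath chelator-free. First I'll compare plain bath, 500 µM albumin, 1 mM EGTA and both, at identical pH, which should reveal any masking. Hits could still be scavenging zinc, so each will go on to the weakly zinc-binding H140A mutant and a FRET association assay before I claim direct action.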